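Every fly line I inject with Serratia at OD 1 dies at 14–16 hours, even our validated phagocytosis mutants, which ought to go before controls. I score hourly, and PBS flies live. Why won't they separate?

Your dose is most likely too high. Injected Serratia is extremely virulent in flies, and OD 1 typically delivers thousands to tens of thousands of cells, which overwhelms controls as quickly as mutants. Healthy PBS flies and hourly scoring make injury and missed timing unlikely.

Inject mutants and background-matched controls with tenfold dilutions from OD 0.1 to 0.0001, using about 20 to 30 flies each. Plate a few immediately to measure the dose. Even a few dozen cells may overwhelm both genotypes, so narrow down in threefold steps, including about 30 and 10 CFU per fly, looking for a dose that a few controls survive. Follow them for several days, as deaths come later. Much lower, survivors may simply be uninfected, since at an average of 3 CFU about 5% of flies get nothing. Repeat whichever dose separates them best on three separate days.

If they still die together:

- The infection may be too fast. Hold the flies at 18 to 20°C to spread out the deaths, and use a pilot to time injections so that deaths fall in working hours.
- The strain may be too virulent at any dose, as Db11 kills with very few injected cells. Try an attenuated strain such as Db1140, or feed the bacteria, which kills over days and depends strongly on phagocytes clearing those that escape the gut.

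If you simply need a working phagocytosis readout, switch to a titrated dose of Staphylococcus aureus, where these mutants usually show a clear survival defect.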